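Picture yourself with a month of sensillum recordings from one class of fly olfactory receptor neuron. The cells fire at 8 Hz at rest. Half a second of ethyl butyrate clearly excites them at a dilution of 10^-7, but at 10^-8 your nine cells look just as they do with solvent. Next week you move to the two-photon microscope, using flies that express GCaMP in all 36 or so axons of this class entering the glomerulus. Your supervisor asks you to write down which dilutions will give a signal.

Many of you would write "nothing at 10^-8", reasoning that calcium is a blurry copy of spiking. The better prediction is a small but detectable signal. Your electrode listened to one cell, where an extra spike vanishes among the spontaneous ones. The microscope collects from 36 axons on every puff. Their extra spikes add up, while their independent fluctuations partly cancel.

Let's put numbers on that. First, read your null as an upper bound. Take its confidence interval, extend the dose-response curve downward, and choose a rate increase, Δr, compatible with both. Suppose that is 1.5 Hz.

Second, find the standard deviation of firing rate across trials, σ. For Poisson firing it is √(r/T), with baseline r and window T. Here that is √(8/0.5), or 4 Hz.

Third, and this step changes the answer, calculate detectability for N axons: d′ = Δr√N/σ. One cell gives about 0.4. Thirty-six give over 2.

Didn't you already average? Yes, over nine neurons. A single imaged fly contains four times that many, an advantage that can outweigh optical noise.

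At the microscope, draw one region around all the labeled terminals, measure ΔF/F, and average repeated puffs within each fly. Require a signal that exceeds solvent and rises with concentration, and confirm it in projection neurons if you can.

Your d′ is a ceiling. Correlated firing, poor optics or sparse labeling can remove the gain, and a stimulus far below threshold leaves nothing to collect. Direct evidence is narrow, and pooling is the likely explanation without having been directly tested. Since dilutions also differ between rigs, bracket the threshold on yours.

Finally, keep your electrodes. Terminal calcium also depends on presynaptic inhibition, synapse number and local calcium regulation. If you later test a treatment, compare the images with spike dose-response curves before saying whether receptor sensitivity changed.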